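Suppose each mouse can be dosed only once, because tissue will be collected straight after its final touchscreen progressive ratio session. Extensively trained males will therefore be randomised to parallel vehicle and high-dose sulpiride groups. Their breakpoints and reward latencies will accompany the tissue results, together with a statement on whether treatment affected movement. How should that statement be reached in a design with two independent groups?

A breakpoint arises when a mouse completes its last response requirement, so it records how far the animal got. A collection latency times one practised action. Beam breaks accumulate as the animal moves about throughout the session.

Nothing forces these numbers to change together. Sulpiride at 100 mg/kg, 20 minutes before testing, lowers beam rates by around 30% in such mice without clearly altering breakpoint or latencies. Possibly practised actions resist blockade, or a slower mouse still reaches the same endpoint. Other regimens lower breakpoint too, so movement needs its own estimate however animals are allocated.

A beam crossed at average rate r for T minutes yields N = rT breaks. Record front and rear beams during the task and recover r = N/T for each.

Since treated mice have no vehicle session, use group means:

Percentage change = 100 × (drug mean/vehicle mean − 1).

Calculate this separately for both rates, breakpoint and each latency. Obtain confidence intervals by resampling mice within groups, and compare them. If only the rates clearly fall, state that this dose and delay reduced activity without a detected performance change.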